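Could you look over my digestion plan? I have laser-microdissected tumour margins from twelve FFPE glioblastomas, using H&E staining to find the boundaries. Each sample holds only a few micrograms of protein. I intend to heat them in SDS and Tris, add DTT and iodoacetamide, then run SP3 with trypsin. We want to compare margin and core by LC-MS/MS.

Move DTT and iodoacetamide to after the bead washes. Adding them to H&E lysate can cost up to four fifths of your peptides, probably because of eosin, and washing afterwards will not reliably help. Extract without either reagent, bind in 70% acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Resuspend in ammonium bicarbonate, then reduce, alkylate and digest on the beads. Expect roughly the yield of unstained tissue. The evidence is limited, so first compare peptide yields from spare stained and unstained sections in both orders.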